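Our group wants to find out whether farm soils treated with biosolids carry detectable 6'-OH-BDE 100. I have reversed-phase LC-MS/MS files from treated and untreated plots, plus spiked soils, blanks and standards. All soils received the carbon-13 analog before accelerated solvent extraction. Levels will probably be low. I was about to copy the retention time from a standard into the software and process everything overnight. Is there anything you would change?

Integrating at the standard's retention time is routine, but here it can lose enough signal to turn a trace detection into a nondetect. The analyte and its label both transform into an unidentified OH-pentaBDE eluting slightly sooner, and your extraction technique encourages this. How much converts in soil is not established, so overlay a spiked soil on a standard to confirm the extra peak in both channels and measure its lead.

Once it is confirmed, widen the window to cover both peaks, positioning it from the labeled trace of each injection. A native peak qualifies only with a coeluting labeled peak and a confirmation transition. Look for the product even where the parent is missing, and mark such detections.

For all files, compute (native parent + native product)/(labeled parent + labeled product) from the areas. Convert this to an amount ratio using standards processed identically, multiply by the label added and divide by dry soil mass.

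Summing presumes similar responses, which remains untested. Investigate differing product fractions between channels, and give summed-area spike recoveries with your findings.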